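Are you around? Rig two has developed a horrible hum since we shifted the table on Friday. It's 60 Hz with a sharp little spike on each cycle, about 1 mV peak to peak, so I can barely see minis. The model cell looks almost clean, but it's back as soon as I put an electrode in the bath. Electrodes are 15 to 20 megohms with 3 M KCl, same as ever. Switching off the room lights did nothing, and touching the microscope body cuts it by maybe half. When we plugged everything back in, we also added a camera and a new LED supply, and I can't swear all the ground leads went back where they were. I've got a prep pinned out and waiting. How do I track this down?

My best bet is that the microscope lost its ground in the move, with the new LED supply or camera adding the spike. Touching the scope helps because you're partly grounding it, and the clean model cell suggests the amplifier is fine. Put fresh saline on your prep, set it aside and troubleshoot with an electrode in a dish of saline.

First, unplug the LED supply and camera at the wall and pull the camera's data cable, since switching off isn't enough. Then clip a lead from bare metal on the microscope to your common ground point, connected to the amplifier's signal ground. If hum remains, touch a grounded lead to the stage, manipulators, cage and tabletop in turn, and attach it wherever it helps. Paint and anodising insulate, so use screw heads and check for about an ohm or less to ground.

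Reconnect the new devices one at a time. If the spike returns, move that supply outside the cage and route its cable away from the headstage. If the camera cable or an extra ground lead worsens the hum, you have a loop. Give each item a single lead to the common point and run the rig from one power strip, keeping all mains safety earths intact.

If none of that helps, check the bath reference, which the model cell bypasses. Make sure it's submerged and firmly connected, and swap in a freshly chlorided wire. Disconnect any perfusion lines too, as they act as aerials.

If you're still stuck after fifteen minutes, leave the new equipment unplugged, use your old lamp or a battery light, and put grounded foil around the bath and headstage. About 0.2 mV peak to peak is good enough to record. Skip the notch filter, which distorts minis and leaves the spike.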